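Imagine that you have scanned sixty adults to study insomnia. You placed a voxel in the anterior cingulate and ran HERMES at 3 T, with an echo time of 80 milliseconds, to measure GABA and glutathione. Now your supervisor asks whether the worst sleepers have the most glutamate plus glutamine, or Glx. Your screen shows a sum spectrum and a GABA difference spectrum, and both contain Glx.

Most people reach for the sum, since it keeps every transient and subtracts nothing. Yet the difference uses every transient too. In adults, sum Glx usually varies more relative to its mean, and it can track linewidth. So prespecify the difference, adjust for linewidth, and call the answer exploratory. Neither spectrum reliably lines people up as short-TE PRESS does, and rescaling cannot reorder them. If Glx really matters, acquire PRESS. Labs disagree on this, so check both estimates' SD/mean and correlation with linewidth before you open the sleep scores.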